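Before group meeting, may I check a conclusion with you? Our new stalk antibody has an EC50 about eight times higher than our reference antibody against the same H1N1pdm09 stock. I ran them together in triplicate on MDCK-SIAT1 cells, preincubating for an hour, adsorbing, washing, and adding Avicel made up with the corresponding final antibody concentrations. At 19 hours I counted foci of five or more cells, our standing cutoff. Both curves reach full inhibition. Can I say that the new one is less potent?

The usual approach is to compare the EC50s directly, and its weakness is that a stalk antibody can look falsely poor if it is absent while foci grow. That happens when the inoculum is washed off and replaced with plain overlay, leaving spread unchecked. Your Avicel contained the matching concentrations, so both antibodies were present throughout replication. The direct comparison is appropriate.

Express each well as 100 × (1 − its focus count / the mean untreated count). Fit both antibodies against log concentration with the same model, and check that each midpoint lies within the dilution range. Divide the new antibody's EC50 by the reference value, and calculate a confidence interval from the replicate log EC50s.

If the interval for that ratio excludes one, tell the group that the new antibody is about eightfold less potent against this virus in this assay. You need no extra timing experiment to say so. Put the continuous exposure and the five-cell cutoff on the slide, so that others know which values yours can be compared with.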